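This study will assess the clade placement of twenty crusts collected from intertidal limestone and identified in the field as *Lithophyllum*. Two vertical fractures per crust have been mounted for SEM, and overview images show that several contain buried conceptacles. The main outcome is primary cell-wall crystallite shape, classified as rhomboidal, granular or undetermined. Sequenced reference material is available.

Shape will be scored in the hypothallus, using the basal layer or, failing that, prostrate cells overgrowing a buried conceptacle. Plates are most regular there, whereas perithallial and most epithallial walls look irregular and could be falsely classified as granular. We will assess face-on crystallites in the outermost wall between adjacent filaments, in several cells, recording the tissue each time. Perithallial granules will not override hypothallial rhomboids. Because support for this choice is limited and findings differ among laboratories, we will first verify the tissue contrast in our sequenced material.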